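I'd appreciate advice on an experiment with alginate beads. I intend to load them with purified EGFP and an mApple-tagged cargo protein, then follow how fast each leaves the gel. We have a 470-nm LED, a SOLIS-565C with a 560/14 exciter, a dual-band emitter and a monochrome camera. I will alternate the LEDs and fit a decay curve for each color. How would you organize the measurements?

Make three extra batches of beads: empty, EGFP-only and mApple-only. Also install a 450-nm longpass on the excitation side, which is a small expense.

It is tempting to assign everything in a 565-nm frame to cargo. However, that lamp has a side peak at about 425 nm that can leak through the exciter, and your emitter passes green light in every frame. If enough leaks, which remains an open question, EGFP release would become mixed into your cargo curve.

Photograph all three batches under each LED at your intended settings, and subtract the empty-bead values. Scale the EGFP beads' 565-nm signal to the green brightness of your mixed beads. For the mApple beads, divide the 470-nm signal by the 565-nm signal to get C.

Should the scaled EGFP signal be significant beside your dimmest cargo signal, measure it with and without the longpass. An extra drop beyond transmission loss means violet leakage, while its absence sends you to check the blank and direct excitation. Should it be insignificant, fit the red curves directly, and fit green to F470 − C × F565 if that correction is appreciable.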